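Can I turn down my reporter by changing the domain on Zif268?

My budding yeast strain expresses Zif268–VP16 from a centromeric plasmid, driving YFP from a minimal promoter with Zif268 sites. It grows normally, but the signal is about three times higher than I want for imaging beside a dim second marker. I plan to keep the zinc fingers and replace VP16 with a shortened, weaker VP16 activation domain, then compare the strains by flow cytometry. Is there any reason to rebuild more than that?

No, that swap is all you need. The time to replace Zif268 is when you are lowering expression by attaching a corepressor such as Tup1 or the Sin3 C-terminus. Those fusions can cripple yeast growth even when the activator was harmless, probably because they silence needed genes near chance matches to the short binding site. TetR is the better starting point for such repressors.

Your replacement is still an activation domain. It lowers the signal by stimulating transcription less, and it brings no corepressor to any site in the genome. You are putting a milder version of the same activity on a binding domain that your strain already tolerates.

Keep the vector, promoter, linker and reporter as they are. Clone the shortened domain in frame, transform your imaging strain, and pick several colonies after the usual two or three days. Measure them beside the original activator and a reporter-only control, subtract the control signal, and compare the distributions. If the brightness misses your target, try another activation domain strength.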